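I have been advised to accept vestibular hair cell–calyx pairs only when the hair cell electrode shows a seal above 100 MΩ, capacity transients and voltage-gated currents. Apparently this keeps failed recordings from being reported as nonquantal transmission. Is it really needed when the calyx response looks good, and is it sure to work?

Yes, it is needed. In young mouse crista, an unsealed hair cell pipette can still evoke convincing calyx currents. And yes, it catches complete seal failure, which gives roughly 10 MΩ, no membrane transients and a linear current–voltage relation. It is a serviceable screen, though it has not been shown to beat alternatives or catch every partial failure. With 4-AP inside, drop the voltage-gated current requirement. Run it before and after each protocol, with leak subtraction and whole-cell cancellation off, even with K+-free pipettes, and keep only the sweeps that pass.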